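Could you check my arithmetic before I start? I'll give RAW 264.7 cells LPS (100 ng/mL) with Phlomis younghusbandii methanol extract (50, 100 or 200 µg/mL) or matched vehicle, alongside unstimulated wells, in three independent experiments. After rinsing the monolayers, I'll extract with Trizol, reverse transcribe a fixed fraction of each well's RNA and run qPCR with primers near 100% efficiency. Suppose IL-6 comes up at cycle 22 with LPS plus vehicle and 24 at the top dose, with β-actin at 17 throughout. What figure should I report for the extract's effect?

The main thing that could mislead you is cell loss. A crude extract at 200 µg/mL could kill or detach macrophages, lowering IL-6 for an uninteresting reason. Your design would reveal that, though. Because you rinse the wells and reverse transcribe a fixed fraction of the RNA, losing enough cells to explain a fourfold drop would also delay β-actin by about two cycles. It stays at 17, so substantial loss is unlikely. A rise in actin per cell could mask it, but would need to be about fourfold and cancel the loss almost exactly.

For the arithmetic, ΔCt is 22 − 17 = 5 with vehicle and 24 − 17 = 7 with extract. That makes ΔΔCt 2, and relative expression 2^−2 = 0.25. Unstimulated IL-6 is normally so far below the LPS level in these cells that subtracting it would barely matter.

Report that the extract at 200 µg/mL reduced IL-6 mRNA to 0.25 of the LPS plus vehicle level, normalised to β-actin, which is a fourfold or 75% reduction. Calculate ΔΔCt within each experiment, then convert the mean and its confidence limits to fold change.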